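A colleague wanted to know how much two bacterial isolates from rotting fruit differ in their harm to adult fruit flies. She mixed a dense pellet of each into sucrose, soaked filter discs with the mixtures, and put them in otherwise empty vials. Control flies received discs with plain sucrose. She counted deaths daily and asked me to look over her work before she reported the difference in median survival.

Her exposed flies had nothing clean to drink, so their deaths may reflect water restriction as well as infection. The controls cannot correct this, because plain sucrose supplies clean water. In mosquitoes, restriction can cost far more days with a mild strain than a harsh one, shrinking the difference between them. Flies need their own check. She should repeat every treatment, including controls, with a separate, continuous source of sterile water, alongside matched vials without it. She should then report the gap between isolates separately for each condition.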